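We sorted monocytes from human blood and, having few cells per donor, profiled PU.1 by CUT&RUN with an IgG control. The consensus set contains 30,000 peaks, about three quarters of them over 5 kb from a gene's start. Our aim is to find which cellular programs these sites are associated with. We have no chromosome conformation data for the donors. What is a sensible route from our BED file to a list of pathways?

CUT&RUN peaks pose the same difficulty as ChIP-seq peaks: a distant site may not regulate its neighbor. Public links pooled across cell types are generally adequate for pathway work, so you should not need new loop experiments.

1. Reserve the 5 kb on either side of each start site for the nearest gene.
2. Elsewhere, combine DNase hypersensitive sites with CAGE enhancers. Resist expanding them to 1 kb, which usually does more harm than good.
3. Attach all targets found by direct ChIA-PET contacts, CAGE expression correlation or DNase signal correlation.
4. Send every peak still lacking a target to the nearest start site.
5. Supply the resulting genome-wide definitions to Poly-Enrich, so that genes are not favored simply for owning more sequence.

Step 4 makes the rest worthwhile. Keeping only documented links sounds rigorous, but so many are undocumented that you would probably do no better than with distance alone.

Expect the clearest benefit for distal peaks and a smaller one overall. The map buys sensitivity at some cost in precision, so seek monocyte-specific evidence before claiming any single enhancer-gene pair.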